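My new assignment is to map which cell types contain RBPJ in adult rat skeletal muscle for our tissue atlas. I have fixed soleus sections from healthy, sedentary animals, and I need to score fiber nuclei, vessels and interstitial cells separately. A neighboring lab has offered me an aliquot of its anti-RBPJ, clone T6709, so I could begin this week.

I must first get a total-RBPJ antibody, such as Cell Signaling's rabbit D10A4. In mouse heart, T6709 staining reflects Notch activity and is almost absent at rest, although the protein is there. If muscle behaves similarly, my atlas would label cells with little signaling as lacking RBPJ. Rat soleus is an extrapolation, and results already vary between labs, so I will compare the clones on serial sections, including Notch-active tissue and secondary-only controls. Nuclei that stain specifically with D10A4 will count as containing RBPJ, whatever T6709 shows.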